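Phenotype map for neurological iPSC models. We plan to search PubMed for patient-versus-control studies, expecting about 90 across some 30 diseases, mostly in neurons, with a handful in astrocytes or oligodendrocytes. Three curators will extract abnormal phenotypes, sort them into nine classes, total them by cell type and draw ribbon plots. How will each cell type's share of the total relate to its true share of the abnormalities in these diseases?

I'll start with what makes a ribbon wider. A phenotype enters the total only when someone makes that cell type, runs an assay, finds a difference and publishes it. The count therefore responds to the number of studies and the measurements per study, as well as to how often the cells are abnormal.

What would I see if neurons were no more affected than glia? Suppose, roughly, that 80 studies use neurons and ten use glia, each reporting four abnormalities. Neurons get 320 of 360 entries, or 89%, with no biological difference at all. Even if glia yielded twice as many abnormalities per study, neurons would still take 80%. Glia would need eight times the yield just to draw level, so the imbalance is large enough to dominate the plot. For most of the 30 diseases, glia will not have been examined, and that absence will look just like normality.

I also wonder what else could give or hide the signal. Neurons are routinely tested for firing, synapses and neurite growth, whereas myelination defects may be invisible in an oligodendrocyte monoculture. Conversely, glia tend to be studied where their involvement is already suspected, which could inflate their yield per paper. Dividing by study count therefore helps, but cannot recover the true shares. Three curators can improve the extraction, but cannot supply measurements that nobody made.

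So I expect each cell type's share to track mainly its share of research effort. Neurons will dominate and are probably overstated, while glia are probably understated, by an amount these data cannot determine. I would label the figure as a map of reported phenotypes, show study counts, and distinguish untested from tested and normal. For biological comparisons, I would use abnormal results per assay performed within each disease, preferably from studies testing several cell types from the same patient lines.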